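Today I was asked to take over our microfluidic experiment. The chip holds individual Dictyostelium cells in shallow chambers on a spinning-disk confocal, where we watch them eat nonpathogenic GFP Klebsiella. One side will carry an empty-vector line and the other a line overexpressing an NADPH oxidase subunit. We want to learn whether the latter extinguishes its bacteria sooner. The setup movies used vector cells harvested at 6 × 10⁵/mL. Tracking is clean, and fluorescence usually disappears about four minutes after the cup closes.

The chip helps me track cells, but a four-minute control leaves almost nothing to shorten. My first job is to slow that control. Growth to 2–5 × 10⁶/mL can stretch destruction roughly three- to sixfold without obviously harming uptake. The mechanism is unknown and the evidence covers one amoeba background and one bacterial strain, so I must confirm it on our chip.

1. I will load only vector cells, grown to 0.7, 2, 3.5 and 5 × 10⁶/mL. I will choose the lowest density giving a median fluorescence survival of 15–20 minutes with normal movement and feeding, and commit to it before viewing the overexpressor.

2. I will seed each line at target / 2^(t/d), where t is growth time and d is its own measured doubling time. For 3.6 × 10⁶/mL after two doublings, that means 9 × 10⁵/mL. Harvest counts must agree closely, since a denser control could manufacture a positive result.

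3. I will wash amoebae and bacteria in pH 6 phosphate buffer with 100 mM sorbitol and load about one amoeba per three bacteria. Every 30 seconds for two hours, I will collect five planes 3 µm apart, so that drifting out of focus cannot pass for destruction.

4. I will aim for about 30 bacteria per line in each of eight independent runs, always including vector cells. Runs are my replicates, however many chambers I fill.

5. I will build Kaplan–Meier curves from engulfment, censoring bacteria still fluorescent when tracking stops. Using areas under the curves over 0–75 minutes, each run scores 100 × vector area / overexpressor area. Above 100 means faster destruction.

6. I will verify that controls stayed slow, that scores do not follow harvest density, and that phagocytosis and macropinocytosis are comparable.

Any advantage I report will be for densely grown cells, since sparse ones may behave differently.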